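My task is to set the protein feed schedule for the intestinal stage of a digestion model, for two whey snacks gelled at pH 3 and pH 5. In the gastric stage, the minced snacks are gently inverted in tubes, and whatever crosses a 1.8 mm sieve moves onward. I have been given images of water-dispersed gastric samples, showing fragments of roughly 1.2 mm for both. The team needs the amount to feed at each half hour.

These images would give both snacks the same schedule, but that could feed the acidic one too early. Its sticky fragments can remain bunched through inversion and be held back, and dispersal would have destroyed the evidence. Before scheduling, I will gently pour out fresh digests at each half hour and photograph them undiluted, counting each cohesive bunch whole. I will take the area share with 2√(area/π) above 1.8 mm as a warning of delay. Since that predictor is unproven, I will set the actual feeds from nitrogen passing in parallel, minimally rinsed samples.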